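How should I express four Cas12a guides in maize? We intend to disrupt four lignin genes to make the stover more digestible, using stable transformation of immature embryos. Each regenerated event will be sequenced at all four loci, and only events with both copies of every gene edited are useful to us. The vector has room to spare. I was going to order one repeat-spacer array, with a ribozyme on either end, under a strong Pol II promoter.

Start with a Pol II guide cassette separate from the nuclease, with each crRNA between hammerhead and HDV ribozymes. In Agrobacterium-transformed japonica rice cultured at 32 °C, this makes four-target LbCas12a editing almost completely biallelic, whereas your layout can perform poorly despite its strong promoter.

That advantage isn't established in maize, and findings vary among labs. So transform both versions side by side with the same spacers, sequence 30–60 independent events apiece, and compare the share biallelic at all four loci. Switch if individual ribozymes clearly win, and keep your array if it ties or does better.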